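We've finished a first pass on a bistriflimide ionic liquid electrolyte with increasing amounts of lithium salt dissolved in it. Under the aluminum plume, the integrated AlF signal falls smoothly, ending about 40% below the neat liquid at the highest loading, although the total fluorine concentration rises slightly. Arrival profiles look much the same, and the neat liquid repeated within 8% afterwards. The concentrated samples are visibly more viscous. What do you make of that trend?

My best bet is a real fall in AlF yield, since 40% far exceeds your 8% repeatability. That needn't mean 40% less exposed fluorine, because fast aluminum probably reaches below the outermost layer and the yield also depends on the fluorine's chemical environment. I'd consider three explanations, in this order:

1. Lithium binds the anions, drawing them below the surface, reorienting them or changing their reactivity. Angle-resolved XPS or slab simulations would help distinguish depletion from altered reactivity.
2. Higher viscosity changes the film's coverage or thickness, which similar arrival profiles don't exclude. Check this first by inspecting the coating and, if using a wheel, running the neat and most concentrated samples at three speeds. If their ratio holds, coating is an unlikely cause.
3. The salt introduces a surface-active impurity. Repeat one loading with another batch, dried identically.

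If the trend survives, report it as relative AlF yield against lithium mole fraction.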